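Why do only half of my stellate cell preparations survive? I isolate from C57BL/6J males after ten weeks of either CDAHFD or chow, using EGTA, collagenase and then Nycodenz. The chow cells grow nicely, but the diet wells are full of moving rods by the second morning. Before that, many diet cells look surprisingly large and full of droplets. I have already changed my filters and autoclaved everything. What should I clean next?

More cleaning is the usual response, but it cannot remove bacteria already inside the liver, which probably arrived from the gut. Leave the EGTA alone and supplement your digestion, wash, gradient, staining and sorting buffers with penicillin at 200 U/mL, streptomycin at 200 µg/mL and gentamicin at 70 µg/mL. Do this for both groups and continue antibiotics in culture. Liver 16S qPCR can help check the source.

Handle those large cells gently and keep them. They typically autofluoresce green and appear to be stellate cells that are droplet-rich despite fibrosis, though you should exclude macrophages by co-staining for desmin, CD45 and F4/80.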